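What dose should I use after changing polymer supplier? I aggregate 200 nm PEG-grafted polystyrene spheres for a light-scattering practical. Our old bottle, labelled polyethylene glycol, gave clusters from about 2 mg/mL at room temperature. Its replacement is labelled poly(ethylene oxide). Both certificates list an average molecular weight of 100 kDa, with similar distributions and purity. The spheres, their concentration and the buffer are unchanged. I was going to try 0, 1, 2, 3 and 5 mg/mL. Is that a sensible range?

The usual approach is to centre a small series on the previous onset, and its weakness is that it can miss completely when the new chains are much shorter. With grafted spheres like yours, moving from 100 kDa to 2–8 kDa can require roughly 40–50 times the mass concentration, far beyond what simple scaling predicts. That figure is only a rough guide from limited evidence.

Your certificates rule that problem out. Polyethylene glycol and poly(ethylene oxide) are names for the same polymer backbone, and both bottles contain 100 kDa chains. Go ahead with the range you proposed.

Dissolve the powder completely to make a 10 mg/mL stock. For each 1 mL sample, combine 500 µL of spheres at twice their working concentration with 0, 100, 200, 300 or 500 µL of stock, and make up the balance with buffer. Keep everything near 20 °C.

Compare the scattering with the polymer-free sample, allowing a day to two weeks for clusters to equilibrate. They may remain suspended. Finally, check that dilution below onset breaks them up.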